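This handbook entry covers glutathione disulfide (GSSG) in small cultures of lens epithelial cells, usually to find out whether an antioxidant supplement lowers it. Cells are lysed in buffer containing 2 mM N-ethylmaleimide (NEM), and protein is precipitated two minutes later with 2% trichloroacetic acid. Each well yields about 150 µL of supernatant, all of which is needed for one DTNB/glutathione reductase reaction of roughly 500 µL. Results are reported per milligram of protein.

1. Remove NEM with 1-octanol, because solvent choice largely sets your sensitivity. Octanol scarcely dissolves in water and spares about 95% of the reductase rate. The customary dichloromethane loses around half at this loading, and chloroform and ethyl acetate lose more. Matched standards cannot bring that signal back.
2. Shake the supernatant with 750 µL of octanol for two minutes, spin for 30 seconds at 10,000 × g, and discard the upper phase. Extract three times, since each pass leaves a fifth of the inhibitory NEM. Evaporation is unnecessary.
3. Add 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base to neutralize the acid. Verify the pH on a mock sample.
4. Add DTNB and NADPH to 0.15 mM each and reductase to 0.2 U/mL. Read A412 for two minutes at constant temperature, because warming speeds the reaction.
5. Subtract the blank and use identically processed standards, since neutralized acid still inhibits. Normalize to protein.
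6. Check precision and spike recovery for each cell line, because these conditions were established for blood.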